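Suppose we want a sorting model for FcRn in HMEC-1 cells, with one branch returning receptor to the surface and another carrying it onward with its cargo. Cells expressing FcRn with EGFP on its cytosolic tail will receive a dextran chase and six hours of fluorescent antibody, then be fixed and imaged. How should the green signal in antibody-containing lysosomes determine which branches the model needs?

Before choosing branches, score delivery in permeabilized cells stained for LAMP-1. The reason follows from how a green spot arises:

Scored signal ∝ receptor delivered × fraction within marked compartments × fraction of tags intact × fraction of those fluorescing.

A blank implies no delivery only if all three fractions are appreciable. In this system, GFP can be undetectable in fixed, ligand-containing, dextran-marked lysosomes despite neutral buffer, yet visible in LAMP-1 compartments after saponin. Lingering acid might lower the last fraction, or dextran might miss late endosomes where tags survive.

So address both possibilities. At room temperature, fix for 15 minutes in 3.4% paraformaldehyde and permeabilize for 20 minutes with 0.25 mg/mL saponin in neutral PBS. Apply 10 μg/mL anti-LAMP-1, then fluorescent secondary in the same saponin concentration. Image in neutral buffer alongside no-ligand and untransfected controls. This combination works, although saponin's own contribution has not been isolated.

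If GFP accompanies antibody there above control levels, include a branch to "late endosomes/lysosomes". Never assign receptor to the recycling branch merely because it is invisible.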